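Optical density is supposed to tell microbiologists how well a culture is growing. In dark wood hydrolysate, though, bacteria can lighten the liquid, probably by breaking down some ingredients, and the fading conceals their increase. Any optical measurement can mislead when the material's own colour shares the channel and changes along the way.

Plant breeding offers a related puzzle.

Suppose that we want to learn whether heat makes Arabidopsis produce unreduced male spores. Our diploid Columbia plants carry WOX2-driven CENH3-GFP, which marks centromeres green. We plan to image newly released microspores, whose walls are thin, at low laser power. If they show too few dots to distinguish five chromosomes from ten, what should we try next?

More laser power is tempting, but it also brightens whatever else shares the channel. The counterpart of the hydrolysate's colour is a green autofluorescent dot that meiocytes, tetrads and young microspores can contain without any transgene. It lasts until the mid-uninucleate stage and could pass for a centromere, suggesting weak labelling where WOX2 labelling hasn't started. Unreduced spores would go unnoticed, and unlike the culture's reading, this one cannot be repaired by subtraction.

Try older buds. Count late uninucleate microspores, where the reporter has appeared and the single nucleus remains decondensed. Because findings differ among laboratories, confirm the window using nontransgenic buds and identical settings. Exclude dividing cells, and treat spores with ten dots, or just under, as probably unreduced.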